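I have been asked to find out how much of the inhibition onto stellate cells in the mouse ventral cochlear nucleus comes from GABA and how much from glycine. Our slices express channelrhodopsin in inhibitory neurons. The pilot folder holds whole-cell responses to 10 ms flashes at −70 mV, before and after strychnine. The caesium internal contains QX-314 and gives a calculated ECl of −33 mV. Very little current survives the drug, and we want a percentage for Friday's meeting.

That −33 mV is calculated, and nobody has measured where either current reverses. Even in dialysed cells, GABA-A and glycine IPSCs can reverse 10–15 mV apart and up to about 30 mV negative to ECl. Since I = g(V − E), our little remnant could be a substantial conductance with almost no driving force.

I need both current-voltage curves from every cell. I will evoke responses during randomized steps from −105 to +15 mV, repeat in strychnine, then add gabazine to confirm complete block. After subtracting the baseline, I will average 4–20 ms from flash onset and correct voltages for junction potential and uncompensated series resistance.

A spline through the strychnine data gives GABA, and control minus strychnine at matched voltages gives glycine. Their slopes at −60 mV are the conductances. Friday's number will be g_GABA/(g_GABA + g_gly), with flash duration and window stated.

Labs differ on whether the reversals separate, so I will inspect our zero crossings. Meanwhile, the pilot supports only a current fraction at −70 mV.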